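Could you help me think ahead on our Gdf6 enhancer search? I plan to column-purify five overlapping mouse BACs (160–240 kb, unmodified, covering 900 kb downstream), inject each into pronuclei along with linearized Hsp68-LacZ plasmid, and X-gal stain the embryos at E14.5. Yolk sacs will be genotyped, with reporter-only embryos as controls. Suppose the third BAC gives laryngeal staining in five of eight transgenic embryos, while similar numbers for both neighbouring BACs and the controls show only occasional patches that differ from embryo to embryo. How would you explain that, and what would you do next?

An unmodified BAC carries no reporter, so any effect on staining depends on the two DNAs becoming linked. DNA molecules injected together into a pronucleus commonly join and integrate at one site, which lets a BAC enhancer activate the minimal Hsp68 promoter without prior cloning.

The first possible loss is BAC sequence. Large DNA can shear during purification or injection, and some embryos will retain only fragments, or the reporter alone. Mosaicism can also leave a transgene in the yolk sac but not the larynx. These losses could readily explain three unstained embryos, but would not create the same pattern in five. They weaken the neighbouring negatives somewhat, although a shared enhancer would have to be lost or silenced in roughly eight independent embryos.

After integration, the reporter could instead respond to an enhancer at the insertion site. Each founder has a different site, however, so this accounts for the variable patches and is very unlikely to give five laryngeal matches confined to one BAC.

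Finally, the enzyme must meet X-gal to leave a blue precipitate. Penetration is limited at E14.5, and endogenous galactosidase can add background, but neither should favour the third BAC when embryos are processed alike.

The likeliest explanation is therefore that the third BAC contains a laryngeal enhancer that drives the co-integrated reporter, probably in the portion shared with neither neighbour. The next steps are to confirm that stained embryos carry both LacZ and BAC vector sequence, since the mouse insert also occurs in the host, and to compare sections with Gdf6 in situ hybridization at E14.5. Overlapping fragments of the unique interval, prioritized by conservation, can then be cloned into Hsp68-LacZ and tested. Deleting the resulting element from the native locus would establish whether Gdf6 depends on it.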